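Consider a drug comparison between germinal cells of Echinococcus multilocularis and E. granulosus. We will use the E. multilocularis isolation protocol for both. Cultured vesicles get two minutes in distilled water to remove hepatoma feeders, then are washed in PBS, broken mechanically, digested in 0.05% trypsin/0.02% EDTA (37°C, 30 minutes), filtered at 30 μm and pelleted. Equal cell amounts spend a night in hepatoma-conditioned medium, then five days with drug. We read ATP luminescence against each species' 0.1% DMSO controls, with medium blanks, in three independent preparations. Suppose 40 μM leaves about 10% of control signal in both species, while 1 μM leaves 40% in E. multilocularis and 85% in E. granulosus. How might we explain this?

We should first ask whether a protocol developed for one species could create this difference by treating the other more harshly. E. granulosus might yield fewer healthy cells, but we express each result against DMSO controls from the same preparation, so differences in starting viability or ATP per cell largely cancel. Cells killed during isolation lose their ATP long before the reading, and injured survivors would, if anything, be more vulnerable to drug, whereas E. granulosus is the less affected. Feeder carryover is also an unlikely explanation, because exposed hepatoma cells lyse in water and are washed away while the parasite cells are still sheltered inside their vesicles.

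We can therefore turn to the two concentrations. At 40 μM, both species have lost about 90% of their signal and are probably near the bottom of their response curves, where even a large difference in potency is hidden. At 1 μM, we see 60% inhibition in E. multilocularis and only 15% in E. granulosus. Provided this gap holds across our three preparations, the half-maximal concentration lies below 1 μM for the first and between 1 and 40 μM for the second. Assuming a slope of one and a floor near 10%, we get rough values of 0.5 and 5 μM, which a dilution series would refine.

Such a shift could arise from differences in target affinity, uptake, efflux or metabolism, or from faster proliferation making one species more susceptible. Our ATP reading reflects both killing and reduced growth, so it does not choose among these mechanisms.

Our explanation is that the drug acts on germinal cells of both species but is more potent against E. multilocularis under these conditions, by very roughly tenfold, and that 40 μM is high enough to mask the difference.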